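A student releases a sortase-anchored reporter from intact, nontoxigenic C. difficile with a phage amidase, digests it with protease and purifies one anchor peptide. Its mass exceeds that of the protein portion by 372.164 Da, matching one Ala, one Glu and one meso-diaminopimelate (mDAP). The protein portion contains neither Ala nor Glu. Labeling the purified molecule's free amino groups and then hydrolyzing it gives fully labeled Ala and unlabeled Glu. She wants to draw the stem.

**When can an amidase's name mislead her?**

Digests of intact cells, such as C. difficile treated with CD27L, can yield stems that lack L-Ala. These begin at D-Glu and, when they end in D-Ala, weigh exactly as much as an ordinary tripeptide.

**Has that happened here?**

No. The alanine took up the label, so its amino group was free. A stem beginning at Glu would have given labeled Glu.

**What should she draw?**

She should draw the usual amidase product, with L-Ala first, D-Glu second and mDAP third, inferring stereochemistry from known wall chemistry.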